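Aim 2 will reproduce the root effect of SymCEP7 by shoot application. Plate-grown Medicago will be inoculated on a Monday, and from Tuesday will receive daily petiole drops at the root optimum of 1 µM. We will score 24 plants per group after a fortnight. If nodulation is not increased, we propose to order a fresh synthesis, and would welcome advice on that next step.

A colleague replies: An optimum belongs to the route on which it was found. Shorten the path to the receptor, and perfectly good material can fail because too much arrives. Here the drops circumvent the root endodermis, which probably explains why shoots need so little. A new batch would disappoint in the same way, and you might abandon a workable method.

On petioles, 1 µM lowers and slows nodulation, for reasons not understood. Even 100 nM gives no detectable benefit, whereas 10 pM to 10 nM does. Your next step should be to dilute the existing stock in tenfold steps down to 1 pM, comparing each with water and treating 10 nM as the positive control. Also move the first drop to Monday. Shoots can do without the roots' two-day head start, but the little evidence available says that Tuesday misses the opportunity.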